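Newborn mice don't eat chow. When doxycycline in their mother's food is used to switch on a cell label, milk probably brings them too little. Many target cells stay unmarked, and their lineage's contribution is undercounted.

Killing can be as patchy as labelling. Drug-triggered ablation in the fast-growing zebrafish pancreas leaves a remnant, probably of cells not yet expressing the lethal transgene, which promptly starts rebuilding the tissue. Both treatments are given to the whole animal but reach only some intended cells.

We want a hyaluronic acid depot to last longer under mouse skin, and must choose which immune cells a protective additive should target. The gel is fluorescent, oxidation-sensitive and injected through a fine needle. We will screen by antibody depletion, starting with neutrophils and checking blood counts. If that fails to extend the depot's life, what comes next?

This screen also relies on a body-wide dose reaching every relevant cell, and spared cells can hide a good target. Neutrophils entering the depot are our remnant, probably numerous enough to keep oxidizing it. We could discard the very additive we need. Better dosing or timing helps pups and fish, but here even extensive depletion achieves little.

A failed depletion doesn't shift responsibility to other cells. Before dropping neutrophils:

1. Count them in explants early and near the control half-life, including intracellular Ly6G staining. Regard any remainder as possibly sufficient.
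2. Compare gp91phox-deficient mice with matched controls. Expect loss of the oxidative burst to preserve the gel.
3. Irradiate normal hosts, transplant stem cells, and sample depots before and as breakdown starts.
4. If oxidase loss protects the depot and breakdown tracks returning neutrophils, keep them as a target, without ruling out macrophages.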